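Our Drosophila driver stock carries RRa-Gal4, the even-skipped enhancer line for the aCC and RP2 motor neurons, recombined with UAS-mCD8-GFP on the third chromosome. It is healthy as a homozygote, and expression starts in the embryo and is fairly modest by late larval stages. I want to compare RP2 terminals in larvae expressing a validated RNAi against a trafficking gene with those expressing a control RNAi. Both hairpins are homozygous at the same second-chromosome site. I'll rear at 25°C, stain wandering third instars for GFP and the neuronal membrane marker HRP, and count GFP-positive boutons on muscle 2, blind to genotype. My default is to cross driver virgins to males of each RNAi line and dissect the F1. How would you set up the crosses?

Let's see what the default gives us. Every F1 larva gets one hairpin, one RRa-Gal4 and one UAS-mCD8-GFP. The insertion site, the mothers and the number of UAS constructs all match, so position effects and Gal4 titration shouldn't separate the groups.

But the stock you know is homozygous, and its expression is already modest by late larval stages. Outcrossing halves both the driver and the reporter, so GFP could fall to somewhere around a half or a quarter of that. And you're counting at the far end of the axon, in small boutons. Some could drop below detection, or whole terminals could be hard to find. One driver copy may also weaken the knockdown, however well the hairpin has been validated.

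Would that just affect both groups equally? Not necessarily, because mCD8-GFP is a membrane protein and you're knocking down a trafficking gene. With a marginal signal, slightly poorer delivery could look like fewer boutons, and blinding wouldn't catch it. HRP helps, but it also labels the other motor terminals on muscle 2, so we still need dependable GFP to pick out RP2. Antibody staining amplifies the signal, though I wouldn't count on it making up the loss.

Can we keep both copies, then? The hairpins are on the second chromosome and the driver is on the third, so it only takes a few generations with balancers. The driver homozygote is healthy, too. If we cross the resulting males back to your driver stock, we keep one hairpin copy and matched mothers.

So I'd build a stock for each hairpin that is also homozygous for RRa-Gal4, UAS-mCD8-GFP, cross those males to driver virgins, and dissect the larvae carrying one hairpin and two driver chromosomes at 25°C. If a hairpin needs to stay balanced, use a balancer you can score in larvae. Then use GFP to identify the RP2 branch and count its boutons in the HRP channel.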